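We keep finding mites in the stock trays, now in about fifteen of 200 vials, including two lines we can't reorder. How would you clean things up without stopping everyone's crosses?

Quarantine the affected trays and keep crosses running in a separate, clean area. Inspect all 200 vials, freeze replaceable infested ones before discarding, and wipe shelves, trays, pads and brushes with 70% ethanol.

For the two precious lines, pick mite-free adults under the microscope and set up duplicates. Flip every two or three days for four or five transfers, leaving mites and eggs behind. Keep the originals isolated until the new cultures produce clean offspring. If mites persist, dechorionate embryos in half-strength household bleach for two minutes, rinse, and move them to fresh food.

Use tight cellulose acetate plugs, check weekly for two months, and clear out cultures older than about three weeks at 25°C, since old vials are the usual reservoir.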